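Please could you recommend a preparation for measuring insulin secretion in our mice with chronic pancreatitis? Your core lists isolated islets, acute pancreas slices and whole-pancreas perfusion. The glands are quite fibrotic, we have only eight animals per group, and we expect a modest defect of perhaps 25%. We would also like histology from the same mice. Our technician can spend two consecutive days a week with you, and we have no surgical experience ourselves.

I would recommend whole-pancreas perfusion, performed by our core staff. Fibrotic glands digest poorly, so isolation yields few islets and may select the healthiest, hiding your defect. Slices preserve the diseased surroundings, but fibrotic tissue cuts unevenly, and variation between slices could swamp a 25% difference. Perfusion samples the entire gland and resolves both phases of secretion.

I would perfuse at about 1 mL/min, with 30 minutes of equilibration and 10 of baseline at 2.8 mM glucose, then 30 minutes at 16.7 mM, a washout and an arginine challenge. Afterwards, the gland can be weighed and fixed for fibrosis scoring and beta cell mass, which helps distinguish fewer cells from poorer function. Expect some edema in the sections.

The surgery takes too long to learn for one study, so your technician's time is best spent on fractions, fixation and ELISAs. At two mice a day, one from each group, allow four weeks.

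Each mouse gives only one attempt, so we should first pilot two or three spare diseased animals, including their histology. Eight per group detects a 25% difference with 80% power only if variation between animals is about 17% or less, so choose one primary endpoint beforehand.

Slices are the fallback if cannulation proves unreliable or you need unperfused histology, since you can fix part of the gland first.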